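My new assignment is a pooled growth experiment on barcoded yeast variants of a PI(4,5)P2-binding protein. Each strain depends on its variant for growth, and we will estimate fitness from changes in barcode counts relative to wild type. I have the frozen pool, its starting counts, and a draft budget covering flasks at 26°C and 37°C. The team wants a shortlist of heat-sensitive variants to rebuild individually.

A mutant's growth does not have to decline steadily as temperature rises. Yeast with changes near a lipid pocket can stall at 35°C and grow at 37°C, possibly helped by the extra PI(4,5)P2 made in the heat. Such a barcode could look unremarkable in both budgeted conditions, and deeper sequencing would not reveal what happens between them.

So I will split the initial pool among 26°C, 35°C, and 37°C, measuring the temperature of the liquid itself. I will shortlist variants that keep pace with wild type at 26°C and become depleted in either warm condition. Averaging the warm scores would blur a reversal, so they stay separate. Adding 35°C only after rebuilding would be too late for variants left off the list.

I will grow rebuilt strains beside wild type at 26, 30, 35, and 37°C, repeat any recovery, and use each strain's worst temperature afterward. The precedent is just a handful of related alleles, so I need both warm flasks to learn what our protein does.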